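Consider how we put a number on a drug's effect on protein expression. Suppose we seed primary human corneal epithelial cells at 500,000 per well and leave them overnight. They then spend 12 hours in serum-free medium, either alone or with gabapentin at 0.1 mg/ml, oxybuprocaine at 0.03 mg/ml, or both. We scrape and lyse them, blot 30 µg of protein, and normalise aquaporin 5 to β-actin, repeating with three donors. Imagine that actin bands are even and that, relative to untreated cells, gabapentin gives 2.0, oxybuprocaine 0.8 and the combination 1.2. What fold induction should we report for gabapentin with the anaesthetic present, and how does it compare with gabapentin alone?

From the cells' point of view, the experiment consists of a night to attach, a change to serum-free medium and 12 hours of continuous drug exposure before lysis. Serum withdrawal may alter their baseline expression, but corneal epithelial cells tolerate serum-free conditions well, and all four groups experience the same change.

The more serious possibility is that they are dying when harvested. Oxybuprocaine enters membranes within minutes and can damage corneal epithelium, and even actin bands would not exclude this, because loading equal protein conceals cell loss. However, 0.03 mg/ml is roughly 0.1 mM, more than a hundredfold below the usual 0.4% eye drop. Twelve hours is a long exposure, but mild stress is more plausible at this dose than extensive death. Gabapentin, at roughly 0.6 mM, has low cytotoxicity and adds negligible osmotic load. Simply losing cells would not change aquaporin 5 relative to actin, and any injury from the anaesthetic alone is included in its 0.8 value. To account for the weaker induction, the combination would have to cause additional injury that selectively lowered the ratio by a quarter. Nothing here suggests that, and the cells are probably still viable and responsive at lysis.

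The appropriate baseline for gabapentin with the anaesthetic present is the anaesthetic alone. The induction to report is therefore 1.2 divided by 0.8, or 1.5-fold, compared with 2.0-fold for gabapentin alone. The value of 1.2 describes the net effect of both drugs against untreated cells. Had their effects multiplied independently, the combination would have given 1.6. Gabapentin thus still induces aquaporin 5, but its fold effect is three quarters as large with oxybuprocaine present, a 50% increase instead of a 100% increase.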